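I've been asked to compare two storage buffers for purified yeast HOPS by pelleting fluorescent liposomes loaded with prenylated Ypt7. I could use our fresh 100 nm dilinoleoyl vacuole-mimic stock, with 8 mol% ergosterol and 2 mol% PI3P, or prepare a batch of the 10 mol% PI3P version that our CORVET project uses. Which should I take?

A customary concentration would be deciding whether a protein is active, which makes me pause. A level set for one responder can leave a more demanding one at baseline. Embryonic neurons can seem to ignore stripes of a guidance protein that repel their neighbours, yet collect on stronger stripes.

For that to happen, my protein would have to need more than the recipe supplies. Yeast CORVET does: it requires about 10 mol% PI3P plus the full dilinoleoyl background, and can look inactive on standard liposomes. But I have HOPS, for which this recipe is already established, and which tethers Rab-loaded liposomes of varied composition.

I'll use the existing stock, load it with Ypt7, and compare equal concentrations of HOPS from each buffer against the usual buffer-only and Rab-free controls.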